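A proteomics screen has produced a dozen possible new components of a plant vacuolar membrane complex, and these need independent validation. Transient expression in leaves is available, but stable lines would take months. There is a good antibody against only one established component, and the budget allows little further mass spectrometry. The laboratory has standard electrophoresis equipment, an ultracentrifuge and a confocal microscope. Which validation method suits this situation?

Blue native PAGE of transiently expressed, tagged candidates, backed by co-immunoprecipitation, is the best fit, using the one good antibody to detect the endogenous complex. A fluorescent tag lets each construct serve for blotting, capture and localisation.

First confirm that the antibody recognises the Nicotiana benthamiana protein, and co-express the established component if it doesn't. Infiltrate GFP fusions at an OD600 of about 0.2 to 0.3 and harvest after two to three days. Pellet microsomes at 100,000 g, solubilise in 1% digitonin or dodecyl maltoside, and spin again to remove membrane fragments.

Look for co-migration with the known component, using sucrose gradients if the complex falls apart in the gel. Run untagged leaves too, since tag antibodies can give complex-like bands. Then capture on anti-GFP beads and blot for the known component, and try the reverse. Include an unrelated GFP-tagged tonoplast protein as the negative control and, ideally, a known subunit as the positive.

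Accept candidates that reproducibly co-migrate and co-precipitate in either direction, as genuine subunits may work only one way. Detergent can also strip a subunit from an otherwise intact complex. This varies between complexes and labs, so check missing bands across a detergent dilution series, then retag remaining negatives at the other end before discarding them.

Check each fusion by confocal microscopy, looking for signal on the vacuolar side of the nucleus and chloroplasts to distinguish tonoplast from plasma membrane. GFP fades in the acidic lumen, so use mRFP and matching beads for tags facing that way.

Split GFP or YFP assays are less suitable because irreversible reassembly gives false positives in membranes. Save stable lines and mass spectrometry for the best two or three.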